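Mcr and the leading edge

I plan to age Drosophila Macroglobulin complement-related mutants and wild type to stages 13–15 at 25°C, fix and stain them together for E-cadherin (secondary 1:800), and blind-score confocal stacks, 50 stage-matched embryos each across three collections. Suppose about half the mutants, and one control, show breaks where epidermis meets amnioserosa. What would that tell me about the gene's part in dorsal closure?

It would indicate that Mcr is needed to keep the epidermis securely joined to the amnioserosa during dorsal closure. Roughly 25 of 50 against 1 of 50 is far beyond chance, and stage matching and blind scoring exclude simple delay and observer bias.

Could fixation and staining have torn the embryos? Both genotypes were processed together, and the controls show that handling alone rarely does this. Even if processing opened some breaks, the mutant boundary would have to be weaker already, which supports the same conclusion. The result fits Mcr's role in septate junctions and epithelial integrity, although it does not establish which tissue needs the protein or whether it acts directly on E-cadherin.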